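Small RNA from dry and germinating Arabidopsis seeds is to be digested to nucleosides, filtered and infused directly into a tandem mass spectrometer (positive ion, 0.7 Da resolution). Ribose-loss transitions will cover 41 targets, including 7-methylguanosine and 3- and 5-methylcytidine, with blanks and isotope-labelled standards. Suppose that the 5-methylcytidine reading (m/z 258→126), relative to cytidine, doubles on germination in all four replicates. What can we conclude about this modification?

We cannot conclude that 5-methylcytidine has doubled. The result shows only that the combined signal from base-methylated cytidines has doubled relative to cytidine.

The reason is that 3-methylcytidine and 5-methylcytidine are isomers. Both give a protonated ion at m/z 258, and both lose ribose (132 Da) to leave methylcytosine at m/z 126. Chromatography would normally separate them, but with direct infusion they enter the instrument together and are counted in the same transition. Higher mass resolution would not help, since their formulas are identical.

Both occur in tRNA, which makes up much of a typical small RNA preparation, and 3-methylcytidine ionizes very readily, so it can contribute substantially even when it is the less abundant isomer. The increase could therefore come from either one or both. The 5-methylcytidine level could even be unchanged.

The controls do not resolve this. Blanks reveal background, and labelled standards correct for ion suppression, but neither assigns the unlabelled signal to an isomer. Four agreeing replicates show that the combined change is reproducible.

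To find out which has changed, run the digests by LC–MS/MS on a column that separates authentic standards of the two, and quantify each peak against its own labelled standard. Until then, report the result as an increase in methylcytidine signal, with the isomers unresolved.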